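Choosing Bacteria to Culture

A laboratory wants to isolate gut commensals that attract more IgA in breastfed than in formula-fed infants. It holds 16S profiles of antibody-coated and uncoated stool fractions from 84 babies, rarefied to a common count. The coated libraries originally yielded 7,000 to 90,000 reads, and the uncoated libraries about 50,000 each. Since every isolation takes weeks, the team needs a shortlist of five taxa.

The coated libraries vary more than tenfold in depth while their partners hardly vary at all. Such mismatches can influence coating scores despite rarefaction, so a simple ranking may send the team after the wrong organisms. One unproven explanation is that denoising removes rare variants from shallow libraries, and subsampling cannot bring them back.

Build the shortlist by first recovering each infant's original totals and computing rel_depth = log2(coated reads / uncoated reads). Score the rarefied taxa as −(log pos − log neg)/(log pos + log neg), where pos and neg are the coated and uncoated proportions plus a pseudocount. Exclude sparse taxa, then test whether rel_depth predicts the score profiles using PERMANOVA with Euclidean distances.

Rank candidates by the feeding coefficient in score ~ feeding + rel_depth + batch + age + sex. A taxon earns culture time if it passes false discovery control, withstands bootstrapping, and keeps its effect among infants with similar imbalance. Where the feeding groups scarcely share any rel_depth values, resequence before choosing.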